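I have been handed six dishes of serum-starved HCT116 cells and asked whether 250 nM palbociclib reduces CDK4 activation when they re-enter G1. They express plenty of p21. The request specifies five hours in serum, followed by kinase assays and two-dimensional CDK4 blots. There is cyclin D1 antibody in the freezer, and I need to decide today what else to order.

My first thought is that one antibody will do, since most cyclin D1-CDK4 carries p21 here. But that describes untreated cells. Palbociclib seems to leave the active complexes without p21, and my cyclin antibody will still catch them. My washes should then remove the inhibitor. I should therefore expect undiminished T172 phosphorylation and activity on cyclin D1 beads, with the decrease appearing on p21 beads.

So I need a p21 antibody, and I will divide every lysate among p21, cyclin D1 and cyclin D3 precipitations. For each, I will record CDK4, cyclin and p21 recovery, activity per CDK4, and the most acidic CDK4 spot as a fraction of all CDK4.

Whole-lysate pRb T826 phosphorylation over total pRb will tell me whether the dose works. If that drops, lively cyclin beads give me no reason to add more drug.

Roscovitine throughout stimulation will show whether I can detect a cyclin-bound T172 decrease. Because the redistribution is only an inference from qualitative blots, I will also deplete p21 and look for cyclin D1-associated activity in the supernatant.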